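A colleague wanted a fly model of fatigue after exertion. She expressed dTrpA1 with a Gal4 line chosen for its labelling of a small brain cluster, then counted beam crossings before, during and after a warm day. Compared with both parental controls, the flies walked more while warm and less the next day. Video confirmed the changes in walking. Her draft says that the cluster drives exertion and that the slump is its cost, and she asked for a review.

The draft assumes that the same cells cause both changes. Many brain drivers also label the ventral nerve cord, so brain cells could raise walking while cord cells independently leave it depressed afterwards. Parental controls and video would look the same either way, because neither locates the responsible cells. She should remove cord expression and ask which phases survive.

1. Cross the driver to UAS-dTrpA1, both with and without tsh-Gal80, which represses Gal4 in the cord. Include driver-only and effector-only controls on both backgrounds.
2. Image a GFP reporter in brain and cord, with and without Gal80, at identical settings. Cord signal must disappear while the cluster stays labelled. If the cluster expresses tsh, this approach is unsuitable.
3. Run all genotypes together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day, keeping the original sex and lighting.
4. For activation and recovery separately, calculate effect = (experimental activity − its baseline) − (control activity − its baseline).
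5. Test directly whether Gal80 changes each effect. A slump that merely loses significance has not been shown to shrink.

If the extra walking remains comparable but the slump vanishes, the slump requires tsh-expressing cells, probably in the cord, and she should not call it the cost of exertion. Comparable walking matters because less exertion could also reduce real fatigue. If both phases persist, fatigue is possible but unproven. If both vanish, neither belongs to the cluster alone.

A surviving effect still does not identify the cluster, so she should also activate drivers that share the other labelled cells but lack it. The evidence for such a split is thin and comes from sleep with a single driver. For walking it is a hypothesis, which these crosses will test.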